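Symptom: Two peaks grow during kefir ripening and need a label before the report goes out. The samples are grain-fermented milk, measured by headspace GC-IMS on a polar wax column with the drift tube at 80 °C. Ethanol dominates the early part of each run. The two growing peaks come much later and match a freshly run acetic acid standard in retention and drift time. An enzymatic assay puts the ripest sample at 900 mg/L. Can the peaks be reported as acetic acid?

Assessment: Yes. A match like this can mislead on a 5%-phenyl column, where ethyl acetate and diacetyl may together imitate the acid's peaks while the acid itself goes undetected, even at around 700 mg/L. Labs' results are mixed, so anyone using that phase should run all three standards and check a similar product with at least as much acid but little yeast activity. If diacetyl overlaps, the remedies to try are a drift tube near 120 °C or a polar column.

Your column is already polar. Wax retains acetic acid far longer than ethyl acetate, diacetyl or ethanol, so those compounds cannot account for these late peaks.

Action: Assign the peaks from the standard as usual. Check a blank for carryover, and use a dilution series to distinguish monomer from dimer, since the dimer gains relative intensity as concentration rises. If you need concentrations, calibrate in the matrix at matched pH. Leave the drift tube at 80 °C and report the peaks as acetic acid.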